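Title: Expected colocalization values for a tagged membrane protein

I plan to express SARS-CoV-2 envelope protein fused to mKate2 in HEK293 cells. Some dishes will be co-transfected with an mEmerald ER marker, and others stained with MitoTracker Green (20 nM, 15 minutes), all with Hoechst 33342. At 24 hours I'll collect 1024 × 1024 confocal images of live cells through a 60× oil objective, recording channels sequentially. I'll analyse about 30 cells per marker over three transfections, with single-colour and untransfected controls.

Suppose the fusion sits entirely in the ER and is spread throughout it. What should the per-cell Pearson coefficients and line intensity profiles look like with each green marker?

The first consideration is scale. Confocal resolution here is roughly 250 nm laterally and 700 nm axially. ER tubules are roughly 60–100 nm wide, so the fusion and ER marker will blur into the same pattern. Mitochondria are roughly 500 nm wide and contact the ER across gaps of 10–30 nm, which cannot be resolved. However, contacts cover only around 5–20% of the mitochondrial surface, and much of the ER lies elsewhere. To mimic true colocalization, ER brightness would have to follow mitochondrial shapes throughout the cell. Blur should therefore add only modest correlation, mainly in the crowded perinuclear region.

Movement between channels is another possibility. At roughly 0.1–0.5 µm per second, mobile tubules could shift by a resolution element between frames taken seconds apart. Most of the network moves less, so this would slightly lower the ER coefficient. Switching channels line by line reduces the delay to milliseconds and removes the problem.

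With the ER marker, per-cell coefficients should be high, roughly 0.7–0.9, and line profiles should show coincident red and green peaks across tubules, sheets and the nuclear envelope. With MitoTracker, coefficients should be clearly lower, roughly 0.1–0.4, with mostly offset peaks, occasional overlaps, and many red peaks lacking a green partner. These estimates assume unsaturated images and a cytoplasmic mask, with Hoechst used to exclude the nuclear interior, since shared dark regions inflate both values.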